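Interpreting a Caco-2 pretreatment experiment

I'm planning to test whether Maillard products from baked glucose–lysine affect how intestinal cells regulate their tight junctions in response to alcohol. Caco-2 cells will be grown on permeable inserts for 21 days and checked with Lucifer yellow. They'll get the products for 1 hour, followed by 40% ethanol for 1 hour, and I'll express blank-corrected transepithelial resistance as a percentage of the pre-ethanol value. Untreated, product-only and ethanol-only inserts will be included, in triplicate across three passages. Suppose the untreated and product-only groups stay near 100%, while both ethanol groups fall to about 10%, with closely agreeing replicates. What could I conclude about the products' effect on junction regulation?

Ethanol at 40% is roughly 7 M, and an hour of it will disrupt membranes and kill most of a Caco-2 monolayer. Resistance reflects junction regulation only while the cells are alive and intact, so a fall to 10% here indicates destruction of the barrier. Even a real effect of the products on junction signalling would be hidden, and the replicates agree because they have all reached the floor.

You could conclude that the products alone left resistance unchanged and did not prevent this injury, but nothing about junction regulation under alcohol. Titrate ethanol, starting around 1–7.5%, and repeat at a dose giving a partial, reversible fall without appreciable LDH release.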